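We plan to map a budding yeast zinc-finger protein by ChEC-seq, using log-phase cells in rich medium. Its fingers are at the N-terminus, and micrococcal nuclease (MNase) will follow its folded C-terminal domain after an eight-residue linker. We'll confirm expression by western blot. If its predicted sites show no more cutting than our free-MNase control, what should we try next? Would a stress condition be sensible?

Before changing the culture, consider that you want to know about binding but will record a later event, cutting. Whenever a signal needs something beyond the activity of interest, real positives can drop out. Electron microscopists meet this when they judge motor proteins on microtubules by diffraction: that signal requires regular order, so a motor that binds well but wobbles looks scarce.

Your extra requirement is that the nuclease touch DNA. The folded domain may hold it too far away, and you could end up hunting for the condition that activates a protein that was bound all along.

An eight-residue linker can abolish cleavage that a longer one permits, probably for lack of reach, and it need not give sharper cuts. So first rebuild with about 33 mostly hydrophilic residues, keeping a 3×FLAG tag between factor and MNase to supply most of the length. Use that cassette for other factors too. If you want orientation, try tagging the end nearest the fingers. Call sites and orientation about 30 seconds after adding calcium, and accept late peaks with poor motifs only after independent validation.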